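Turnover can erase an early effect while an experiment is still running. I've been reading about stem cell screens in which strong differentiation factors act within a day, but their cells then die or are outgrown. Harvesting late discards the best hits.

Induced gene deletion in mouse sperm precursors goes similarly. Cells lose an essential protein within days and die, leaving mostly cells that escaped deletion. In both, the late sample represents a changed population.

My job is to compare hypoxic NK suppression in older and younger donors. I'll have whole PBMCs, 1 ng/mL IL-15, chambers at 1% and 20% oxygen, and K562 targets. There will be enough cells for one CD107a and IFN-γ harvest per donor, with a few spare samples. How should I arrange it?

I am comparing populations that multiply unequally, so waiting could obscure the initial effect. Here the changing population is apparently my control, since normoxic NK cells divide and lose cytokine output. An age difference in proliferation could masquerade as a difference in oxygen sensitivity.

The timing is a fact about these cultures: both responses are suppressed on day 3, whereas day 7 gives equal degranulation and higher IFN-γ in hypoxia, despite impaired killing. I'll challenge whole PBMCs on day 3 for five hours at their assigned oxygen levels. I'll label with division dye before seeding, compare age groups at equal division counts, and use the spare samples to pilot both days.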